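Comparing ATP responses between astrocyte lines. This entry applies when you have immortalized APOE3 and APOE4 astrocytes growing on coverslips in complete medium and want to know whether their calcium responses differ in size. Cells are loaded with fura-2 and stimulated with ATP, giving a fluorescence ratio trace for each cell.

Most people would first wash into plain imaging saline. Within five minutes, however, that lifts APOE3 peaks to APOE4 levels, hiding a difference of two- to threefold.

1. Include 10% fetal bovine serum in washes, de-esterification medium, perfusate and ATP, because even brief withdrawal changes the answer.
2. Record separate coverslips after five serum-free minutes, to measure withdrawal itself.
3. Return others to serum for five minutes, and confirm that APOE3 peaks fall again. The effect is known from just one pair of lines, so yours need checking.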